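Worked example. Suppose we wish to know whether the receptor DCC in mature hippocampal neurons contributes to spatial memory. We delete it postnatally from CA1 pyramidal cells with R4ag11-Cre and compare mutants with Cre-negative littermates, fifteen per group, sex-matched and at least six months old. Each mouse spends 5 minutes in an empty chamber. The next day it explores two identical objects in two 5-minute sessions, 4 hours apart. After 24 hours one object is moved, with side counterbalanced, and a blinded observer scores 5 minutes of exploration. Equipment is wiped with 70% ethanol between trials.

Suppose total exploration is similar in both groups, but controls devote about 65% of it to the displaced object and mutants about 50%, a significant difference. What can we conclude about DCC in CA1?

We can conclude that DCC in CA1 pyramidal cells contributes to remembering an object's location over 24 hours. Mice tend to investigate what has changed, so the controls' 65% indicates memory of the original arrangement, whereas the mutants' 50% is chance.

Could the mutants simply be unable to see or recognise the objects? That would require a substantial perceptual defect from a postnatal deletion aimed at CA1, well after the visual pathways have formed their main connections. The mutants also find and investigate the objects as much as controls do. Moreover, both objects are identical and equally familiar, so the mice never need to tell one kind from another, and only position changes. A perceptual explanation is therefore unlikely, and the spatial reading stands.

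Similar total exploration also argues against reduced movement or motivation, while counterbalancing and cleaning deal with side preferences and scent marks. Because we tested at a single delay, the deficit could lie in encoding, consolidating or retrieving the location.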